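A strip of engineered heart muscle reveals its strength by bending the posts that hold it. Expressing the calcium sensor GCaMP6f slightly weakens healthy strips but strengthens those with a mutation in the calcium regulator phospholamban, probably by relieving calcium-driven stress. The gap narrows although both carry the sensor. In general, a reporter that binds part of a working system can change it, and equal exposure need not mean equal effects.

**Worked case**

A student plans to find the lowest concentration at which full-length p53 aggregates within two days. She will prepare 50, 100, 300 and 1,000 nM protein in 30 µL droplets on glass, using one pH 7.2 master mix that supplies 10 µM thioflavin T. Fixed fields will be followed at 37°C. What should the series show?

Every sample develops with its reporter already present. Any influence of the reporter is therefore built into the whole series, with no untreated member to expose it. The dye corresponds to the calcium sensor, and particle formation to force.

The muscle example cannot supply the direction of the error. It is a particular property of dilute p53 that 10 µM thioflavin T suppresses its aggregation, possibly by binding species as they assemble. The series will underestimate aggregation, and sparse fields at the dilute end could place the apparent threshold too high.

She should use 1 µM throughout. This causes no significant perturbation and gives usable images even with 1,000 nM protein, so a molar excess is unnecessary. At the lowest protein concentration that aggregates measurably, she should grow reactions in 0, 0.5, 1, 5 and 10 µM dye, equalise the dye before counting, and keep the lowest dose that permits live imaging and matches the dye-free reaction.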